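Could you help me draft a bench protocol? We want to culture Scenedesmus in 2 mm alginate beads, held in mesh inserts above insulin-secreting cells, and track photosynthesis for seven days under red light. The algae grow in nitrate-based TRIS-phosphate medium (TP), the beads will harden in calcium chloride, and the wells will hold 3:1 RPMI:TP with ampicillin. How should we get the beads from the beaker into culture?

That handover brings freshly encapsulated cells from a hardening solution into a largely foreign medium. At such a junction, the order of liquids can matter as much as their recipes, and cells that look unharmed on arrival may die later. If your algae respond this way between calcium and RPMI, photosynthesis would fade, and you might waste weeks adjusting bead size or lighting.

With calcium beads, that remains a suspicion. What is known is that printed Scenedesmus crosslinked with strontium can die within days of direct transfer to your blend. Five minutes in TP beforehand prevents this, whereas a fast rinse barely helps. The reason is unknown, so I wouldn't substitute saline.

I would drain the beads, submerge them at once in TP for five minutes, and then load the inserts. For the first batch, also send some directly into the blend and keep others in TP throughout. Record greening and photosynthetic yield by chlorophyll fluorometry on days one, four and seven. Soaked beads may lag initially, so check dissolved oxygen before giving up on them. Keep the soak if they outperform the directly transferred beads.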